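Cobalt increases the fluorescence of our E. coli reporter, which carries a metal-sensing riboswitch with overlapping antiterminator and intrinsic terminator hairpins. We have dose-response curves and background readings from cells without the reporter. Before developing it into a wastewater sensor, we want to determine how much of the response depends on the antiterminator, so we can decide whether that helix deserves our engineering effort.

Let p be the probability of antitermination and t the probability that the terminator otherwise stops transcription. With background B and a matched terminator-free signal C, fluorescence is approximately

F = B + (C − B)[1 − (1 − p)t].

Brightness therefore reveals only the product (1 − p)t. Flipping all shared terminator pairs aims to zero p while assuming t is fixed. Yet t can fall with only four flips at the loop end, though complementarity, GC content, and U-tract remain. The mutant then glows, and the antiterminator wrongly appears unnecessary.

Separating the factors requires a second measurement. Deleting the aptamer, along with the antiterminator's upstream strand, forces p to zero, giving

1 − t = (F − B)/(C − B).

Make this deletion for wild type and every mutant.

Since too few flips leave p intact and too many reduce t, advance one pair at a time from each end of the overlap. The interval may cover just two or three flips, although support for that comes from one terminator only.

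Keep mutants whose t is close to wild type, given replicate variation. Estimate the antiterminator's contribution by comparing wild type with the smallest of these that stay off with and without cobalt.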